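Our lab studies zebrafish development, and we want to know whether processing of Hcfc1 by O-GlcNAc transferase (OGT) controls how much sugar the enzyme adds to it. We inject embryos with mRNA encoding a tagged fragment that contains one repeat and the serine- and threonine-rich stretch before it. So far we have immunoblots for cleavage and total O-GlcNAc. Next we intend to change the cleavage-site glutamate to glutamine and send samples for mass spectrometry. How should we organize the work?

The choice of uncleavable construct matters most. In human HCF-1, replacing that glutamate preserves docking, strengthens OGT binding and reduces upstream glycosylation, probably because the enzyme lingers on a site it cannot cut. You could mistake this for a requirement for cleavage. The evidence is limited and comes from overexpressed fragments, so treat trapping in fish as something to test.

1. Align your repeat with a human repeat. Change the threonines corresponding to positions 17, 19, 21 and 22 to alanine, and preserve the glutamate at position 10. This docking mutant is your primary test.

2. Remove the entire repeat in a confirming construct. Carry the glutamine mutant along only to look for trapping.

3. Predict the tryptic peptides before ordering DNA. If the upstream stretch gives nothing usable, introduce the same lysines into all constructs, including wild type, and check that processing and total glycosylation are unaffected.

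4. Blot embryo lysates to establish that each mutant is uncleaved.

5. Compare OGT binding in the presence of UDP-GlcNAc, because using UDP or no cofactor can conceal tighter binding. Test the upstream stretch alone too. It recruits OGT independently in the human protein, but if fish glycosylation relies on docking at the repeat, these mutants cannot isolate cleavage.

6. Submit wild-type precursor and cleavage product as separate LC-MS/MS samples alongside the mutants. For the same upstream peptide, divide each glycoform's peak area by the summed areas of all its forms, including the sugar-free one. Use independent clutches to learn how much the distributions vary.

7. Read the constructs as a set. If the docking mutant, deletion, precursor and product look alike, processing has little influence. If only the glutamine mutant drops, attribute that to the mutation. If the docking mutant and deletion change together, lost cleavage and lost recruitment both remain possible.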